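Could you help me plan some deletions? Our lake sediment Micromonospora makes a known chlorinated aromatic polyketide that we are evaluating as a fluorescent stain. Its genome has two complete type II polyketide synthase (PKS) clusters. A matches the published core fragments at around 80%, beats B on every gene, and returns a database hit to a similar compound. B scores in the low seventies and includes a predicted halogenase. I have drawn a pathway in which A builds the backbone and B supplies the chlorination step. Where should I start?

Start with the hypothesis that B makes the entire compound. At these identities, core genes tell you more about descent than about the product. The real producer can trail on every gene while its rival gets the persuasive database hit. Your drawing gives A a job that B appears equipped to do.

First, run tblastn across the genome with characterized aromatic halogenases and enzymes for any other distinctive features. Check that B's hits are convincing and full length, and that they lie beside an intact ketosynthase, chain length factor and acyl carrier protein. If A carries equivalent tailoring genes, leave the origin unresolved for now.

Next, compare both clusters' transcripts in producing and nonproducing cultures. If B tracks production, delete its ketosynthase in frame. Deleting the halogenase would not separate our models, since both predict loss of chlorination. Loss of the compound after the ketosynthase deletion, reversed by complementation, ties the backbone to B.

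Bring A back only if a required function is missing or experiments demand it. This reasoning has thin support and a mixed record across labs, so let your mutants decide.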